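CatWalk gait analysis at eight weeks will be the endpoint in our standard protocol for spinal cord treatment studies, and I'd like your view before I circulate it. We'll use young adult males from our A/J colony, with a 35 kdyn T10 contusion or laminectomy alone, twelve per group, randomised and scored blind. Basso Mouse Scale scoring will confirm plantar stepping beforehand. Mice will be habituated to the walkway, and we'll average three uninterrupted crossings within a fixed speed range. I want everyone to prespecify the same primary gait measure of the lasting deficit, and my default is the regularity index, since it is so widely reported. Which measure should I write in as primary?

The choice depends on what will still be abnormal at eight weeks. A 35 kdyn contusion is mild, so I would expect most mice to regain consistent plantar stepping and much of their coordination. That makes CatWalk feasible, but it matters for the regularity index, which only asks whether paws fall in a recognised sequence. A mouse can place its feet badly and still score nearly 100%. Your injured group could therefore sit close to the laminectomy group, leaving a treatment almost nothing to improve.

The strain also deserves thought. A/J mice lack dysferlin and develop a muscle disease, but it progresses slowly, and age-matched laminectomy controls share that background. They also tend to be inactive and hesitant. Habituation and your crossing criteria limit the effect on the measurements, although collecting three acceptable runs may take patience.

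Sharing a background makes the comparison fair, but it does not make it sensitive. I still need to know how an uninjured A/J mouse walks, because a measure that is already poor in the laminectomy group may have little room to worsen.

Neither the muscle defect nor the temperament lets me deduce that. It has been found experimentally that healthy A/J mice tend to have a regularity index of only about 50%, along with abnormal print positions and short strides. A mild contusion may add nothing detectable to any of these, probably because they start so badly. Your groups could thus look alike with both far below 100%. The lasting deficit tends to appear instead in which paws bear weight together, especially girdle support, the share of time spent on just the two forepaws or just the two hindpaws.

I would write in girdle support as primary, tested two-sided against concurrent shams, with four-paw support secondary. The evidence for that ranking is thin, so compare sham and injured mice from your colony at eight weeks before treatment studies adopt it. That will show both how abnormal your baseline is and whether twelve per group is enough.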